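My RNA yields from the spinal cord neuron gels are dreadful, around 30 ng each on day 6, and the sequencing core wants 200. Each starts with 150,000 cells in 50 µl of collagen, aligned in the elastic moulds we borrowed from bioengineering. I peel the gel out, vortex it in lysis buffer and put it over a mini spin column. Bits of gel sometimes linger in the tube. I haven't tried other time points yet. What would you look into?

I'd look at incomplete lysis first. Leftover gel traps cells, and collagen clogs columns. Blot off the medium, put each gel straight into 1 ml TRIzol and homogenise with a pestle or beads until nothing remains. After chloroform separation, mix the aqueous phase with an equal volume of 70% ethanol and load a micro column. Treat with DNase and elute in about 15 µl.

Next is cell loss, since many primary neurons can die by day 6. Run a live/dead stain on spare aligned and unaligned gels on days 1, 3 and 6. Early death in both points to dissociation or collagen pH. Later death in both suggests feeding, trophic support or residues from the moulds.

If you pre-stretch the moulds, check when you release them. Releasing after the collagen sets can kill neurons within three days despite a good early stain, probably by compressing them. Your cells may differ, but suspect this if aligned gels fare worse. Release as fibrils first appear, after about five minutes at room temperature, then finish setting at 37 °C.

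The quickest comparison is to extract 150,000 fresh cells as a pellet alongside two freshly set gels, one by each lysis method. If only the vortexed gel is poor, it's extraction. If all are good, suspect loss during culture. If even the pellet is poor, check the cell count and kit, including ethanol in the washes. Measure by Qubit or RiboGreen, because NanoDrop is unreliable this low.

Neurons may give only a few picograms each, so you could still need to pool two or three gels per replicate. Ask the core about low-input libraries too, as 30 ng of intact RNA is usually plenty.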